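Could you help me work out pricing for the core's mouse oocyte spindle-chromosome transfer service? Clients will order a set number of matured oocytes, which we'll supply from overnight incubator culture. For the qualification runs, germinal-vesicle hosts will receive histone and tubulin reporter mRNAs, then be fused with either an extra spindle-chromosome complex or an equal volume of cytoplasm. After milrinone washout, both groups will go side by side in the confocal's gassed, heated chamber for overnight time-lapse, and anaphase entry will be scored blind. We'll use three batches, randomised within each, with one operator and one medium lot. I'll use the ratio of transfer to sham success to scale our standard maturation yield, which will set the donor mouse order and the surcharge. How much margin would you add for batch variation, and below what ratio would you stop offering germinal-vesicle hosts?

Batch variation is probably a smaller pricing risk than the ratio itself. Randomisation, blind scoring and a single operator and medium lot make the comparison fair, but it will describe injected, illuminated oocytes, whereas clients will receive oocytes matured in a dark incubator.

The reporters and imaging can affect the very step you are scoring. Tagged histone sits on DNA and can sensitise it to light damage, while tagged tubulin and repeated excitation can disturb spindle assembly. Running the groups side by side cancels this only if both suffer proportionally. Transfer oocytes have extra chromatin to label and extra kinetochores to attach before the checkpoint releases, so a stress that shams tolerate could delay or arrest them. I cannot say how large that interaction would be, but it could make a workable service look uneconomic. Milrinone carryover worries me less, since both groups share the washout and its main effect is on meiotic resumption.

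There is also a risk in the opposite direction. The sham undergoes fusion too, so dividing by it removes handling losses that your standard yield presumably never included. Anaphase entry likewise counts some oocytes that will not become usable eggs. You cannot rely on these errors offsetting each other.

I would therefore set no cutoff on the imaging ratio. In each of the three batches, add a transfer group without reporter mRNAs, mature it in the incubator exactly as for an order, and count deliverable oocytes with a polar body the next morning per starting host. Base the mouse order and surcharge on that yield, including the oocytes used as spindle donors. Three batches estimate variation poorly, so begin with a 20% margin, or enough to cover the worst batch if that is greater. As a provisional commercial threshold, stop offering germinal-vesicle hosts if this incubator yield falls below half your standard yield.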